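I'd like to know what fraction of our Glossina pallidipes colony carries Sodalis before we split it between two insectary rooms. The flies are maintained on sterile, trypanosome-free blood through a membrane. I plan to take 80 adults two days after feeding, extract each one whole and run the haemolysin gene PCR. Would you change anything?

Whole flies are fine for this. Including the abdomen becomes a concern when tsetse may have fed on infected animals and are being screened for trypanosomes, since parasites that were only swallowed can then be counted as infections. Your flies drink sterile blood, and your only target is a symbiont that they carry themselves. Sodalis in the abdomen is part of what you want to measure.

Draw the 80 adults from across your cages, including both sexes, and note the cage and age of each. Freeze and crush them individually with clean pestles, then purify the DNA on columns. Run the haemolysin assay for 30 cycles with annealing at 54 °C, alongside your usual positive control, extraction blank and no-template control.

Divide the number of positive flies by the number successfully tested, and give that as the proportion with Sodalis detected, with a binomial confidence interval. Keep your sampling day and go ahead with the whole-fly extractions.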